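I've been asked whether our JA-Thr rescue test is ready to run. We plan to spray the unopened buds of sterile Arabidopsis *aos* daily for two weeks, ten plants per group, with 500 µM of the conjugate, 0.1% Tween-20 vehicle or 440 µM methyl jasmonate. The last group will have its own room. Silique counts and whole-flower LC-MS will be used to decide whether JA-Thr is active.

Methyl jasmonate vapour rescuing the neighbours is what everyone will ask about, but the separate room covers that. What bothers me is that we wet the outside of something and score a response from its interior. Whatever gets held up on the way will appear to do nothing. I remember that blots for bacterial curli fibres can come up blank in gut samples, possibly because debris protects the fibres from the acid meant to dismantle them.

Our anthers are tucked inside buds, which probably admit volatile methyl jasmonate more easily than a polar conjugate. We could get a handsome positive control and still wrongly reject JA-Thr. The LC-MS wouldn't save us, since its signal could all come from sepals.

So it isn't ready. Even JA-Ile, the proven hormone, yields next to no siliques when sprayed, and our negative is meaningless unless JA-Ile succeeds by the same route. I'll pilot 500 µM JA-Ile beside the two existing controls, expecting failure, and then try applying it inside buds, which is unproven. If that rescues reproducibly, JA-Thr gets identical treatment. Otherwise I'll turn to COI1 binding assays with several JAZ proteins.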